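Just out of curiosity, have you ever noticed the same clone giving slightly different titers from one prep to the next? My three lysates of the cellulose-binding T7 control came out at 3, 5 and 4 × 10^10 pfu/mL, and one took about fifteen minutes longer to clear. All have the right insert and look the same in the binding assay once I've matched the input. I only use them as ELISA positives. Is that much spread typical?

Yes, that much spread is typical, and your preps sound fine. Titers of 3, 5 and 4 × 10^10 pfu/mL are normal for T7 lysates, and you could get a similar range by titering one tube three times. A plate with 40 plaques carries about 16% counting error before you add any pipetting error from the dilutions.

The extra fifteen minutes most likely means that culture was a little denser at infection or received slightly fewer phage, so it needed part of another infection cycle to clear. With the right insert and the same binding at matched input, all three are good ELISA positives.

Keep using them as you are. If you'd like one consistent reference across plates, pool them, titer the pool in triplicate and keep a working aliquot at 4 °C, retitering if it sits for a few months. Store some at −80 °C with about 8% glycerol and start future preps from that stock, since serial passage can favor phage that have lost the insert.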